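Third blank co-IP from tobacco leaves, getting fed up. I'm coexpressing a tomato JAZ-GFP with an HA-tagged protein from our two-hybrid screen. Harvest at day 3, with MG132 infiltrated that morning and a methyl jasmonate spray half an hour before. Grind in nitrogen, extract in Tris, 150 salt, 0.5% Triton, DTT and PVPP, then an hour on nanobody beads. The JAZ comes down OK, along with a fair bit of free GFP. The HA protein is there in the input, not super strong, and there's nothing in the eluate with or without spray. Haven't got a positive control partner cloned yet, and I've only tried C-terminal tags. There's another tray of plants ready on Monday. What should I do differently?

My best bet is that you're losing the JAZ complex to jasmonate signalling. Methyl jasmonate triggers JAZ degradation within minutes, and infiltration wounds the leaf, so even unsprayed samples are partly induced. The free GFP fits with turnover, though cleavage during extraction also produces it.

On Monday, skip the spray, include p19, and harvest at about 48 hours, freezing immediately. Add 50 µM MG132 and a protease inhibitor cocktail to the buffer, and replace the Triton with 0.1 to 0.2% NP-40. Use about 1 g of leaf in 2 ml, bind for an hour at 4°C, wash three times quickly, and boil the beads in sample buffer.

Blot input, pellet, flow-through and eluate for both tags, alongside leaf powder boiled directly in sample buffer:

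- If free GFP dominates even in the boiled powder, cleavage is happening in the leaf. Try GFP-JAZ, which also moves the tag away from the Jas motif, where many partners bind.
- If free GFP rises during extraction, work faster and cut binding to 30 minutes.
- If the HA protein is mostly in the pellet, it may be chromatin bound. Add Benzonase with 2 mM magnesium and sonicate briefly.
- If both are soluble and intact, the complex may be falling apart. Vacuum infiltrate 1% formaldehyde for 10 minutes and quench with 125 mM glycine before freezing. I'd do this to a few leaves on this round anyway.

Include GFP alone with your HA protein, since gentler washes and crosslinking both raise background. Start cloning tomato MYC2 or NINJA now, because a blank is hard to interpret without a positive control.

If that control works and your candidate stays blank, match the tag positions to your two-hybrid constructs, usually N-terminal, and try split luciferase, which catches contacts too brief to survive a pulldown. Though it's a less likely cause, also compare leaves with and without MG132 infiltration before giving up, since proteasome inhibition can preserve a bait yet weaken its binding to a particular partner.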